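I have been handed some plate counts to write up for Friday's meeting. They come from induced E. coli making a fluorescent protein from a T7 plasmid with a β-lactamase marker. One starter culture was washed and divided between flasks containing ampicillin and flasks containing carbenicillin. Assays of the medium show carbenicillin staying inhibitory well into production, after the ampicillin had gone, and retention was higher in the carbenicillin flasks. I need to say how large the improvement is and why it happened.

Every flask came from one starter, so both groups carry the same plasmid with the same marker expression signals. That settles how I can read these counts.

I would hesitate to credit selection if the drug had lasted longer because someone had turned down β-lactamase expression. Such a change also makes the plasmid cheaper to carry, and it can improve retention with no antibiotic present. I would then need both constructs grown without drug. Here there is only one construct, and leaving out the antibiotics would just give me two identical sets of cultures.

So I will do the ordinary analysis. For each flask and time, I will correct for dilution and divide the selective count by the plain count. Then I will subtract mean retention in ampicillin from mean retention in carbenicillin, taking the uncertainty from the replicate flasks. The drug measurements can go on the same time axis.

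My explanation will be that carbenicillin suppressed plasmid-free cells for longer. I will keep that statement to the period sampled.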